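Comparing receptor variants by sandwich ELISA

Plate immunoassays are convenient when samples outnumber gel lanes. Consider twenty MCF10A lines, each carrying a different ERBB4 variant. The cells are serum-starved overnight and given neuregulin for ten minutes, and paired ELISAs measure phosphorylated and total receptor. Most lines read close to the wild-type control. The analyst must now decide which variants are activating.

Those matches remain undetermined. Brief starvation and stimulation can conceal activation, whichever instrument reads the lysate. Prepare fresh samples under growth-assay conditions: eight days without EGF, retaining 10% serum and other supplements, with and without continuous 50 ng/mL neuregulin-1β. For each medium, calculate (variant phospho/total) ÷ (wild-type phospho/total). Values reproducibly above one indicate activation. This schedule rests on few variants and has no established fold-change cutoff, so check every run with a known activating variant such as S303F. Unless that control exceeds wild type, negative readings are uninformative.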